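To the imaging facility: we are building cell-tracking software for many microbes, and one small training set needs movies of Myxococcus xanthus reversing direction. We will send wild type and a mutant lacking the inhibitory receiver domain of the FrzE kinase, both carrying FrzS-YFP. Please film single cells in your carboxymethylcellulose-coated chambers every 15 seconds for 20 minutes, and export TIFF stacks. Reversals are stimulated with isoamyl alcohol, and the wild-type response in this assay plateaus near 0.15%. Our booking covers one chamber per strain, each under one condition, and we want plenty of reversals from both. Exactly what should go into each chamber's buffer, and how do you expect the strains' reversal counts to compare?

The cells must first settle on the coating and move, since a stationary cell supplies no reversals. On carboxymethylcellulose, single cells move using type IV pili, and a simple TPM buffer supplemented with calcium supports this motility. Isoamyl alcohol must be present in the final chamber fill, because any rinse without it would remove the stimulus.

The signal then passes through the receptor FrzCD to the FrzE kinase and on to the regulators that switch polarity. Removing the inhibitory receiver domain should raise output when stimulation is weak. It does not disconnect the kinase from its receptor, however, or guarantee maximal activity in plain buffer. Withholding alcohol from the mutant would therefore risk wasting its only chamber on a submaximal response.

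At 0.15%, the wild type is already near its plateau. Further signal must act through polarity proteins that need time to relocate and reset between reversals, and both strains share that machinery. At each reversal, those proteins leave one pole and gather at the other, and the pili begin pulling from the new front. The cell must then become ready to do it again. Would an unrestrained kinase under strong stimulation allow that? It might hold the cycle at its fastest rate, or it might stall it. Shared machinery does not decide between these, since the strains need not deliver the same signal to it.

Only experiments on the mutant reveal which happens, and the data so far are sparse. It generally outpaces wild type when the stimulus is weak, but beyond about half the wild-type plateau dose it all but ceases reversing. Too much signal is the likely cause, with the molecular details unsettled. The boundary may move with conditions, so the dose should sit well below it.

Fill both chambers with TPM containing 1 mM CaCl₂, with 0.15% isoamyl alcohol for wild type and only 0.03% for the mutant. Expect frequent reversals from each, not necessarily in equal numbers. At 0.15%, the mutant would probably give far fewer than wild type. A brief preview of FrzS-YFP switching will check the lower dose.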